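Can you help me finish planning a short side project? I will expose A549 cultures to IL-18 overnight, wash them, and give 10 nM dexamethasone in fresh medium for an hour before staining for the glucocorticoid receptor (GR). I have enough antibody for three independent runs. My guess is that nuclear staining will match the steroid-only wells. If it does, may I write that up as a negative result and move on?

A hurried write-up might say that IL-18 has no effect on steroid action, which is more than nuclear staining can show. The narrower statement, that it gives no clear inhibition of nuclear GR in these cells, is one your design can support.

The wash would be a problem with IL-1β. That cytokine lowers nuclear GR in A549 cells by about 30% when present overnight and during the challenge, but looks inactive when the challenge contains steroid alone. You are using IL-18, which gives no clear inhibition of this readout even when exposure is sustained. You can therefore keep your schedule.

1. Seed four groups in each run: vehicle, IL-18 only, steroid only, and IL-18 followed by steroid. These separate the steroid response from any shift in baseline.
2. Apply IL-18 or its vehicle overnight, using the same concentration and duration each time.
3. Wash all groups identically, add 10 nM dexamethasone or its vehicle, and fix after one hour.
4. Stain the groups together and image them with the same settings, avoiding saturated pixels. Use a nuclear counterstain to define the regions you measure, and record cytoplasmic and total GR as well.
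5. Confirm that steroid alone raises nuclear GR above vehicle. Without that response, the assay has nothing to inhibit.
6. Within each run, calculate 100 × nuclear intensity after IL-18 and steroid / steroid-only nuclear intensity. Report the mean and confidence interval across the three runs, counting runs as the replicates and not individual cells.
7. State the cell line, doses, times and wash in your methods, and leave steroid-responsive genes out of the claim, since you will not have measured them.

If the value sits near 100 as you expect, report no clear inhibition of nuclear GR by IL-18 and move on. You do not need to spend antibody on a repeat with cytokine in the challenge medium.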